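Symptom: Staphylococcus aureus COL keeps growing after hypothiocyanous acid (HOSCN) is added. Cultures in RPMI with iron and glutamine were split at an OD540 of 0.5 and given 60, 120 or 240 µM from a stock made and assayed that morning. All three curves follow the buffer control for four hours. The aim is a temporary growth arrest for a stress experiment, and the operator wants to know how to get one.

Change the medium before raising the dose. Although rich broth might be expected to quench HOSCN, COL is more sensitive in LB than in supplemented RPMI. Grow cells in each to an OD540 of 0.5, then add 250 µM from one fresh batch, alongside volume-matched buffer controls. A pause only in LB implicates the medium. If neither pauses, recheck the stock. Then titrate in LB, expecting roughly one to two hours of recoverable delay at 135–250 µM. The difference is unexplained and rests on one strain, so retest any other.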